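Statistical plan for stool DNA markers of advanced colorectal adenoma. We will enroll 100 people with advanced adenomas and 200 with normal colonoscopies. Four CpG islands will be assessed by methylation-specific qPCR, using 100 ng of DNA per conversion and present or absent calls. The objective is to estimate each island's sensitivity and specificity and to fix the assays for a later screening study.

We will run two assays per island, on different regions and strands, scoring the island once as positive when either amplifies. In low-input urine testing for prostate cancer, such pairs often detect different patients, gaining sensitivity over one assay at a usually smaller cost in specificity. For stool, we will treat the overlap as unknown and measure the fractions of cases and controls added beyond the more sensitive assay. The screening study will retain each second assay whose added adenomas justify the extra colonoscopies in controls.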